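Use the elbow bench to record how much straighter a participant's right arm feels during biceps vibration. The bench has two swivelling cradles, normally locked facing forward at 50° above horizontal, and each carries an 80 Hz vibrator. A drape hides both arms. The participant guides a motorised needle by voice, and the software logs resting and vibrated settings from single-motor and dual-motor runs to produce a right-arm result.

Operators usually ignore the left cradle, yet with parallel arms its vibrator takes roughly 2–3° off the right arm's illusion.

1. Swivel the left cradle about 90° outward, still at 50°. This largely removes its influence, probably because the brain compares aligned arms.
2. Log cradle direction and motor state, because forward-facing single-motor and dual-motor runs are not interchangeable.
3. Compare resting-minus-vibrated settings across both run types and directions, allowing baseline recovery. The expected size is only a rough guide, so confirm that swivelling nearly eliminates the difference on this bench.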